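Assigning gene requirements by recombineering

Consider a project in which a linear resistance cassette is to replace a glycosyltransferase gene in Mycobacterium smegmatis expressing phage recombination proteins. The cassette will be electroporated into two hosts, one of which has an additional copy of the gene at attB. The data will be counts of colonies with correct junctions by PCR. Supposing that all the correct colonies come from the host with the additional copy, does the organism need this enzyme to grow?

Try replacing the additional copy with an empty vector in one of the correct recombinants before answering. Recombineering, like two-step exchange, counts the mutants that were recovered, and failure to recover one does not show that it cannot grow. The M. smegmatis pdtaS deletion can resist direct isolation, yet it survives when made in a merodiploid and then deprived of the second copy.

First establish that the recombinant's sole intact gene lies at attB. Transform it in parallel with equal amounts of an empty attB vector and the same vector bearing the gene, using a marker not already in the strain. Select for that marker only, and wait for late colonies. Screen for loss of the resident vector's marker, confirm candidate nulls by PCR and Southern blot, and compare verified swaps per microgram.

Comparable yields make the enzyme dispensable on that medium, while swaps confined to the gene-bearing vector support calling it essential. Very rare nulls should be sequenced for suppressors. If both vectors fail, repair the transformation or turn to regulated depletion.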